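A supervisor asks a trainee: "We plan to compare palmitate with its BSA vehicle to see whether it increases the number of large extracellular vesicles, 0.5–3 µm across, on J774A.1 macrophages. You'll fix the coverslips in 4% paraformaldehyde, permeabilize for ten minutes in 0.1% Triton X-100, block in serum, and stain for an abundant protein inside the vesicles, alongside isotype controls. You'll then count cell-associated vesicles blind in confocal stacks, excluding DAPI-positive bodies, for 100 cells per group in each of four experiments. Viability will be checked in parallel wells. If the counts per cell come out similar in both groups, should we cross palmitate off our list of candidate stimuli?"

A vesicle enters this count only if it stays attached to the cell, survives processing and retains enough protein to stain. Similar counts could therefore mean either that palmitate does nothing or that the extra vesicles disappeared before imaging.

Several other explanations are reasonably covered. Objects of 0.5–3 µm are detectable in confocal stacks, and an abundant marker should make intact ones visible. Isotype controls address nonspecific staining, blinding limits counting bias, and DAPI exclusion together with viability checks reduces confusion with debris from dying cells. Four experiments of 100 cells per group should reveal a large, consistent increase. Vesicles released into the medium during culture are missed, but the stated question concerns those on the cells.

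Processing is harder to dismiss. Paraformaldehyde crosslinks proteins but leaves membrane lipids largely unfixed, and 0.1% Triton X-100 is several times its critical micelle concentration. A cell withstands this because it has a dense, crosslinked internal scaffold. A large vesicle may have little scaffold and only a thin membrane attachment, so ten minutes in detergent followed by washes can empty, dissolve or detach it. Some protein-rich vesicles may survive, but nothing stated establishes that these do. Treating both groups identically is no protection, since removing the fragile population could leave the same background of resistant puncta in each. The isotype and viability controls would look entirely normal.

Similar counts would thus leave a serious risk of a false negative, and palmitate should not be crossed off on that basis. The comparison should instead be made on live cells, using a membrane dye and a retained cytoplasmic dye to identify vesicles without detergent, with a cell-permeant DNA stain to exclude nuclear fragments. If those counts are also similar, with an interval narrow enough to exclude a useful increase, palmitate can reasonably be dropped at that dose and exposure time.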